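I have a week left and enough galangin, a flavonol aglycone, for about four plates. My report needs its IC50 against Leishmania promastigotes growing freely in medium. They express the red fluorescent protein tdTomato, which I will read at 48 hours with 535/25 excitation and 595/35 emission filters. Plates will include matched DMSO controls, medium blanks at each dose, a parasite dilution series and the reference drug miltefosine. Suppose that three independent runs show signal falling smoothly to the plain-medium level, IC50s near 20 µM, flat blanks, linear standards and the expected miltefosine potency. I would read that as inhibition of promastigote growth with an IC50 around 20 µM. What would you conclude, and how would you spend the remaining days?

The reading depends on whether red fluorescence could fall without a corresponding fall in parasite number.

Optical interference is the first candidate, since flavonols absorb light and some fluoresce when bound to protein or taken into cells, which medium blanks could miss. However, galangin is known to absorb mainly around 360 nm, with a tail into the blue. The filters pass about 523 to 548 nm for excitation and 578 to 613 nm for emission. Even a binding shift of several tens of nanometres leaves it well clear of both. Added fluorescence would also raise the bottom of the curve, whereas the signal reaches the plain-medium level.

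Direct quenching fares no better. At 20 µM, diffusion allows roughly 100,000 encounters per second with each tdTomato molecule, but the excited state lasts only about three nanoseconds. Fewer than one excitation in a thousand could be affected, and the chromophore is shielded inside the protein barrel.

Reporter persistence could make fluorescence lag behind death. With a typical doubling time of eight to twelve hours, though, controls can expand about 16-fold to 64-fold in 48 hours. Protein carried in with the inoculum would then supply only 2 to 6 percent of the final control signal, too little to move the midpoint much. This does mean that complete arrest and killing could look alike, but the proposed claim of growth inhibition covers both.

Selective loss of reporter expression remains conceivable, but it would require an almost complete shutdown in parasites that continued dividing normally. Leishmania is known to transcribe its genes largely constitutively, and nothing here suggests such an effect. The linear standards, matched DMSO and expected miltefosine potency answer the remaining concerns about detector saturation, solvent toxicity and assay performance.

On the supposed results, it can be concluded with good confidence that galangin inhibits promastigote growth with a 48-hour IC50 of about 20 µM. No further experiment is needed. The remaining days should go to fitting each run, reporting the geometric mean and spread, and writing the report, with the fourth plate left spare.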